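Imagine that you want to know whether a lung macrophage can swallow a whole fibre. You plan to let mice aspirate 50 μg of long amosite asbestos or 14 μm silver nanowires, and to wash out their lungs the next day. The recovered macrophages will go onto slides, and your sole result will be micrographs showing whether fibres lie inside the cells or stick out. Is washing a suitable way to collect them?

Notice that the wash here only supplies cells to photograph. Nothing depends on how many come out. You would have to worry if you were ranking these fibres for inflammation, because amosite can give fewer lavage granulocytes than the wires while producing worse lesions. That job calls for a comparison with sections of unwashed lung. But your question concerns individual macrophages, and free airspace cells are exactly what lavage provides. So go ahead and rinse with cold saline, prepare your slides, and look for protruding fibre ends.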